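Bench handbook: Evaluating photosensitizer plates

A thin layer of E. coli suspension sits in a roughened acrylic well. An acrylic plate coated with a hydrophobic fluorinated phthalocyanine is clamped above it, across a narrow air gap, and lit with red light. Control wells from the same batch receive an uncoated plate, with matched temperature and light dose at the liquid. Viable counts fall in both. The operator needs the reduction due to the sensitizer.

1. Confirm that the plate stayed dry. Uncoated controls mislead when a coating replaces the surface that cells touch, because it can suppress adhesion. Across this air gap, cells touch only identical acrylic wells, so the background carries over.
2. Calculate L = log10(initial count / final count) for at least three wells of each kind, because logs make independent losses additive.
3. Subtract the mean control L from the mean coated-plate L, as usual. This removes the shared adhesion, light and heat losses and leaves the sensitizer's contribution.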